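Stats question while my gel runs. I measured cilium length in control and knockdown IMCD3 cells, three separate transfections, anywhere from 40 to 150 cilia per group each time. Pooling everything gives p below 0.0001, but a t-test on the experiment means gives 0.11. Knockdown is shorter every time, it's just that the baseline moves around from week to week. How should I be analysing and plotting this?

Use a paired t-test on the experiment means, matching each knockdown to its own control. I suspect your 0.11 came from an unpaired test, which counts the weekly baseline shifts as noise. The pooled p value overstates the evidence because cilia from one transfection aren't independent, so your n is three.

If you expect proportional shortening, log the six means and run a two-tailed paired test on those (Prism's ratio paired t-test does this from the raw means). Report the percentage reduction with its 95% confidence interval. A mixed model is an alternative, but it must let the knockdown effect vary between experiments, and will usually give a similar answer.

Show the data as a SuperPlot, with individual cilia as small, faint dots coloured by experiment and the means as large symbols on top. Join each control mean to its knockdown with a line so the consistent drop is obvious. Give the cilia counts in the legend and state that the test used three pairs.

Three pairs may still miss significance even with a real effect. If the claim matters, decide now on a total of five or six transfections and finish them all before retesting. About 50 cilia per group, measured blind, is usually plenty.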